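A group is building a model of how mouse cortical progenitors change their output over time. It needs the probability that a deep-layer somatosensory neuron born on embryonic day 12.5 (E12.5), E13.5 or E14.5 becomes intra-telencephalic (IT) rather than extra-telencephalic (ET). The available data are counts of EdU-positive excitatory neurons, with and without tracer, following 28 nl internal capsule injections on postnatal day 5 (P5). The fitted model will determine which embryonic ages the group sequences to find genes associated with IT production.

**Question 1. Can the tracer-negative fractions serve as the model's IT probabilities?**

They cannot, because the chance of being traced depends on birth date. These injections label mainly E13.5 neurons and almost none from E12.5. Yet the E12.5 neurons also lack callosal labeling, and may be a TLE4-positive layer 6 population. Entering them as IT would teach the model that progenitors begin with IT production and turn to ET afterward. The group could then sequence E12.5 progenitors as its purest IT source and attach the wrong genes to that fate.

**Question 2. How should the probabilities be measured?**

Label IT neurons directly through the callosal axons that they broadly extend while immature. In new birth-dated pups, saturate the corpus callosum at P5, before major pruning, with 0.5% fluorescent cholera toxin B. Begin with sites 1.0 and 1.4 mm posterior to bregma and 0.5 mm lateral. Distribute about 460 nl at each through depths of 1.05–1.35 mm, at up to about 9 nl per second. Adjust placement until pilot brains show tracer confined to the tract at two hours.

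At P10, count the opposite hemisphere. A good fill marks most upper-layer and layer 5A neurons and roughly 30% of layers 5B and 6, largely sparing CTIP2-positive cells. Reject weak fills. Inject another color subcortically in a subset, expecting almost no overlap. For each layer and date, calculate:

IT probability = callosally labeled EdU-positive excitatory neurons / all EdU-positive excitatory neurons.

**Question 3. What does this change about the model and the sequencing plan?**

The group should refit before choosing ages. It should expect traced ET production to peak at E13.5, when IT neurons are a minority. It should include E14.5, which contributes most layer 5 IT neurons and about half of those in layer 6.

Callosal-negative cells are only presumptive ET, because deep-layer labeling may be incomplete. Cells missed by both tracers need a separate category and TLE4 staining. Whether larger or thalamic injections would capture the E12.5 cohort is unsettled, so the group would need its own pilot before assigning those cells a target.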